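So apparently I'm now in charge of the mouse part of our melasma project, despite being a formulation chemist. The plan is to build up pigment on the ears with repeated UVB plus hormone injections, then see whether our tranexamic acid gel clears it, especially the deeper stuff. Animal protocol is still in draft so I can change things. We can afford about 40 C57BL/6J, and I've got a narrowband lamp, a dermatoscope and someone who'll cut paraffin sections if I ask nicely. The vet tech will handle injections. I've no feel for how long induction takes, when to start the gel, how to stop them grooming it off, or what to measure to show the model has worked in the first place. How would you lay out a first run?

I'd spend 16 mice proving the model and 24 testing the gel. B6 ears naturally contain dermal melanocytes, so deep pigment only counts as induced if it exceeds age-matched controls. Use females about eight weeks old.

1. Find the dose in four mice. Borrow a radiometer suited to 311 nm, try roughly 200 to 1,200 mJ/cm² across their ears, and check for redness and swelling at 24 and 48 hours.

2. Pilot sham, UVB alone and UVB plus hormone, with four mice each. Start at about half the reddening dose three times weekly, shielding eyes and body. Progesterone at around 15 to 20 mg/kg is a common choice, but schedules vary, so agree yours with the vet. Allow four to six weeks, and pause for crusting.

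3. Take weekly dermatoscope photographs with fixed lighting and a gray card, and measure ear thickness. Request Fontana-Masson staining, then measure epidermal and dermal melanin separately on each side of the cartilage, per millimeter of ear, blinded and excluding follicles. Compare each side and their sum with sham. Don't use the shaded side as a control, because its dermal melanin can fall as the exposed side's rises, leaving the total little changed. Your pilot will show whether that happens with your lamp. Success means clearly more pigment than sham on the exposed side without ulceration, but claim a net dermal gain, or later clearance, only if the sum changes too.

4. Run three groups of eight: uninduced with vehicle, induced with vehicle, and induced with gel. Start once pigment plateaus, balancing groups by darkness, and treat daily for four to six weeks. Continue reduced UVB so natural fading doesn't hide the effect, applying gel after exposure.

5. Spread about 10 µL per ear, then keep each mouse separate and distracted with food for 15 minutes while it dries. Treat both ears alike and house by treatment, since grooming transfers gel. Collars are a stressful last resort.

If the pilot adds no dermal pigment on the exposed side, you can only test an epidermal claim. Tranexamic acid mainly curbs new pigment production, so expect deep clearance to be slow anyway. If tanning itself is weak, consider pigmented guinea pigs, whose epidermis is closer to ours. Write dose ranges and optional extensions into the protocol now to avoid amendments.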